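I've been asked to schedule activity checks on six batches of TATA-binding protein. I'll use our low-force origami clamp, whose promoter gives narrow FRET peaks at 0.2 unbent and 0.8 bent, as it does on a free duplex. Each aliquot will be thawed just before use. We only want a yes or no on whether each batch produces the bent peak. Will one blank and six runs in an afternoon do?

Protein dying in the queue isn't an issue with freshly thawed aliquots. What gives me pause is using mounted DNA against a blank, which would miss anything that takes both the mount and the protein to appear. Origami with this protein does give unexplained density around 0.4–0.5, and counting it would exaggerate a bent fraction.

But I won't be reporting fractions. I'm looking for a distinct peak at 0.8, already assigned without the carrier, and a hump in the middle can neither supply that peak nor conceal it. The verdicts will be the same either way. I'll book the afternoon, run the seven samples, and pass each batch that shows the 0.8 peak.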